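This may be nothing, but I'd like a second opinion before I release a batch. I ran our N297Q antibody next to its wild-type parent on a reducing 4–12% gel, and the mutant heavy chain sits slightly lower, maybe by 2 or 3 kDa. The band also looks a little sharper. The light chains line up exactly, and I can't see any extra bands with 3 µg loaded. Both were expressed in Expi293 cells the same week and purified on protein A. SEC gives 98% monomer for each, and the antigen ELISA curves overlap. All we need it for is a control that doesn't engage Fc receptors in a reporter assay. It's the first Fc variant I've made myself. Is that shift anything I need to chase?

No, that shift is what N297Q should look like, and I'd release the batch. The mutation removes the Fc glycosylation site, so each heavy chain loses a glycan of about 1.5 kDa, which commonly looks like 2 or 3 kDa on a gel. The band is sharper because the wild type carries a mixture of glycoforms that migrate slightly differently, while the mutant runs as a more uniform species.

Your other results agree. The light chains should line up because they haven't changed, the lack of extra bands argues against clipping, and the SEC and ELISA show a monomeric antibody with intact antigen binding. You don't need a PNGase F digest or mass spectrometry for this use.

For the reporter assay, I'd set it up this way:

1. Run the mutant and parent on the same plate over the same dilution series. Eight to ten threefold steps down from 10 µg/mL is a reasonable start if you don't already have a range.

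2. Include wells with target and reporter cells but no antibody to define the baseline. The parent should give a clear dose response while the mutant stays at or near that level.

3. Bear in mind which receptor your reporter expresses. N297Q on human IgG1 is a good negative for FcγRIIIa and FcγRIIa, but can retain some FcγRI activity at high concentrations. That would reflect the variant itself, and LALA-PG is the cleaner control if you ever need silence on that receptor.

Aglycosylated antibodies are somewhat less tolerant of heat and low pH, so keep a working aliquot at 4°C and freeze the rest in single-use portions at −80°C. Put the gel image in the batch record with a note that the heavy chain shift is consistent with loss of the N297 glycan, so the next person who spots it knows it is expected.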